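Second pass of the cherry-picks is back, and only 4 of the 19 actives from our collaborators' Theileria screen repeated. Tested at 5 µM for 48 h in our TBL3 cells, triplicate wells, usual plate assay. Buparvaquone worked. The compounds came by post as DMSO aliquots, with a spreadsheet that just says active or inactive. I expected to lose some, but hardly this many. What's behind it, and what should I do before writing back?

My best bet is that the two labs are scoring different things. A screen at 10 µM for 72 hours can yield many hits that miss at 5 µM for 48, particularly near the cutoff. And if they counted parasites while your assay reads host viability, you could both be right, since a compound can reduce parasite load while TBL3 cells grow normally for days. Buparvaquone is potent and also stops the host cells, so it says little about your sensitivity to weak or host-sparing compounds.

Look first at your raw percentage inhibition. Partial effects among the 15 suggest dose, timing or threshold. Flat results point to the readout or one of these:

- The aliquots may have precipitated, degraded or been supplied at another concentration. Warm, vortex and inspect them, check the plate map, and get LC-MS on a few.
- The lines may differ. TBL3 is a T. annulata-infected derivative of the already transformed BL3 line, so hits from macrophages or T. parva cells may not transfer. Testing their line would show this.
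- Some originals may be false positives, especially if they came from unconfirmed single wells.

Write back now, neutrally, with your results and what you measured, and ask for their readout, raw values, cutoff, repeats, species, line, density, dose and duration.

Then run all 19 in threefold dilutions from 30 µM at 48 and 72 hours, with uninfected BL3 alongside, since your four survivors could simply be cytotoxic. Before calling any inactive, count DAPI-stained parasite nuclei per cell at their dose, scoring at least 50 cells per condition against DMSO and buparvaquone. If matching their conditions doesn't resolve it, have them test your aliquots beside their stocks, and buy fresh powder for the ones that matter.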